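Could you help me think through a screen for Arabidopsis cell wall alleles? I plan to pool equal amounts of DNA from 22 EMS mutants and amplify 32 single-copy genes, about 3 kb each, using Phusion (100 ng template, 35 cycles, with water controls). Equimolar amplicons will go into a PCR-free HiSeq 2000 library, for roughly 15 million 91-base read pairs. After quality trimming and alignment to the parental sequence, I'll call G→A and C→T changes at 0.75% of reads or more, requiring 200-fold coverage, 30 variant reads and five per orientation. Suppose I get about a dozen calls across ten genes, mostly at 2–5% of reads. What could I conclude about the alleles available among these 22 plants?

The main worry with a 0.75% threshold is that errors could pass as mutations, so it helps to compare their sizes. Among 44 chromosome copies, a heterozygous mutation should give about 2.3% of reads and a homozygous one 4.5%. Your 96 kb target gets roughly 28,000-fold raw coverage, so real alleles should have hundreds of supporting reads.

Your 100 ng of template holds several hundred thousand genome copies, making even a first-cycle polymerase error negligible. Accumulated Phusion errors should be roughly 0.01% per site or less. Sequencing errors after trimming are typically around 0.1% or less for a given substitution, and the orientation filter helps with troublesome contexts. Errors might explain a call near the cutoff, but hardly a cluster at 2–5%. A dozen mutations in 2.1 Mb screened, about one per 175 kb, is also reasonable for EMS.

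You could conclude that these plants carry about a dozen real EMS alleles in ten genes, most probably in one plant each, with read fractions only hinting at zygosity. Some will be silent or intronic, so prioritize stops, splice changes and conserved missense changes. Then Sanger sequence those sites in the individual plants to identify carriers and confirm any borderline calls.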